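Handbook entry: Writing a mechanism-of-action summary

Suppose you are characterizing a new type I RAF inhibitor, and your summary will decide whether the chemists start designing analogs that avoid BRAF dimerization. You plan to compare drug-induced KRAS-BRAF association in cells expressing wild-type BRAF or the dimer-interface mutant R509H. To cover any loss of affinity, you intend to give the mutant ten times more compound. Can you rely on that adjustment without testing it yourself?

No. Raising the dose is an unproven remedy. R509H weakens binding of representative type I inhibitors to purified kinase domain about four- to sevenfold, but that figure does not tell you what saturates BRAF in cells. An underoccupied mutant could send the chemists after the wrong mechanism.

1. Titrate your compound against both purified kinase domains by tracer displacement, because each compound needs its own comparison. Lower the protein concentration if the IC50 approaches it, since that can hide differences.
2. Measure each protein's tracer Kd, since tracer affinity also affects IC50. With little ligand depletion, calculate Ki = IC50 / (1 + [tracer]/Kd).
3. Measure cellular dimerization and KRAS association over identical doses for both proteins, because drugs can still dimerize R509H.
4. If binding weakens, first try doses confirmed to saturate both proteins in cells, so that occupancy is matched. Failing that, change the compound or mutant.
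5. Recommend the analog program on this evidence only if the response disappears with binding preserved and dimers eliminated. If no pairing passes, record the dimerization requirement as unresolved.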